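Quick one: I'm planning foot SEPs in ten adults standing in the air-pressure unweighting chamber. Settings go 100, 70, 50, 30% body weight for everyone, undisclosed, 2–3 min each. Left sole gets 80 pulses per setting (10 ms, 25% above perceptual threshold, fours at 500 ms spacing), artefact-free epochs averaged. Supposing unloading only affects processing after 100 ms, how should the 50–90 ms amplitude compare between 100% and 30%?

The 50–90 ms deflection reflects how large and synchronous the afferent volley is, and how strongly somatosensory cortex responds to it. An effect starting after 100 ms cannot reach back into that window, so any difference would need another source.

One candidate is the fixed order, since 30% always comes last and habituation could pass for unloading. However, early responses attenuate mainly over short intervals and recover within seconds. The drop within each group of four pulses recurs at every setting and cancels out. To matter, a slow decline would have to build over roughly ten minutes and rival the noise in an 80-pulse average. That is more plausible for later, attention-sensitive components than for this one.

Unloading could also alter electrode contact, which counts when you are only 25% above threshold. With secured electrodes and constant-current stimulation, the change should be small, and rechecking threshold at 30% would confirm it.

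I would expect about the same 50–90 ms amplitude at 100% and 30%, with differences appearing later. Report the paired difference with its interval, since ten people cannot exclude a small change.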